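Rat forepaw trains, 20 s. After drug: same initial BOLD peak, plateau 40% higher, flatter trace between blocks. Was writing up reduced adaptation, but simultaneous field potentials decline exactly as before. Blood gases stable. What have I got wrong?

You've read a BOLD change as a neural one. With field potentials declining as before, your best bet is that the drug weakened the BOLD undershoot and left adaptation intact.

Each stimulus's undershoot subtracts from later responses, so a weaker one can raise the plateau and flatten the trace between blocks while barely changing the initial peak. This assumes responses add roughly linearly, which may not hold for fast forepaw trains.

If your flatter trace means a smaller undershoot, the cause could be vascular, such as more sustained dilation or altered venous compliance, or a change in spiking or interneuron activity that evoked potentials miss. If it means fewer slow oscillations, suspect altered vascular tone, blood pressure or anaesthetic depth, none of which stable gases exclude.

First, overlay unnormalised block averages with minimal filtering, since an unfinished undershoot can bias the next baseline. Measure peak, plateau and undershoot separately, and see whether the animals that lose most undershoot gain most plateau. Compare absolute field potential amplitudes too, and check pressure records and multiunit activity if you have them.

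Next, record laser Doppler or ASL flow alongside field potentials, using 2 s and 20 s trains, 90 s rests and time-matched vehicle controls. Check whether summing the 2 s BOLD responses predicts the plateau rise. A higher flow plateau supports sustained dilation, whereas unchanged flow points to blood volume or oxygen consumption. A brief 5% CO2 challenge tests general vascular reactivity. If pressure shifted, repeat with it matched.

If more experiments aren't possible, report a more sustained BOLD response and any undershoot change, without detectable change in field potential adaptation, giving the confidence interval for the drug effect on each.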